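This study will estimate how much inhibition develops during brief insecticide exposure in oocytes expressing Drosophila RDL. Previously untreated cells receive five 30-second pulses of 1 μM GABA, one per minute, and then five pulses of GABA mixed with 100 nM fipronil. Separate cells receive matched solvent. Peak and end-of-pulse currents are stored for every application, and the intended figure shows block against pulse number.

We will analyze the recordings as progressive inhibition. An initial phase of enhancement would need consideration if unexposed receptors were receiving lotilaner together with low GABA, and it would be worth testing for with another isoxazoline. The compound here is fipronil, which reduces current from the first pulse under these conditions. A conventional description of developing block is therefore appropriate.

For each application, percent inhibition will be calculated as 100 × (1 − test current / corresponding current in the fifth control pulse). Peak and end-of-pulse values will be treated separately, because block can deepen during an application. Cells with unstable baselines or excessive leak will be excluded using limits fixed before analysis.

The oocyte will be the unit of replication. We will plot mean inhibition and its 95% confidence interval at each pulse, alongside the solvent series to show any rundown. Inhibition at the end of the fifth drug pulse will be the primary outcome. First-pulse values will be reported as early block, and no potentiation term will be fitted.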